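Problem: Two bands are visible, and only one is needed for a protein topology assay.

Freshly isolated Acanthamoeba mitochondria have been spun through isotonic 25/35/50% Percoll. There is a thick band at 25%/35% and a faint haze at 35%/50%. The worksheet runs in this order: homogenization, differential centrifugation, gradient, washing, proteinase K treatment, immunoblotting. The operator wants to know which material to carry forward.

Proteinase K enters this workflow only after the gradient, so take the thick 25%/35% band as usual. The lower interface becomes the expected collection point when mitochondria are digested before loading, which probably strips away attached buoyant membranes and lets them sink further. Yours have not yet met the enzyme, and they are sitting where untreated mitochondria belong. Withdraw about 2 mL, add 12 mL of isotonic buffer, and pellet at 15,000 g for 10 minutes. Resuspend gently without protease inhibitors and continue with the topology assay.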